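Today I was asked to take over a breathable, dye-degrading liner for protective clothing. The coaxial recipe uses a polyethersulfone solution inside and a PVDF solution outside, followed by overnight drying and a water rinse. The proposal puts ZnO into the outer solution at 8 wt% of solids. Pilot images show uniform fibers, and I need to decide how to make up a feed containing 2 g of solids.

I'll disperse the ZnO straight into the outer feed as proposed, using 0.16 g with 1.84 g of PVDF. I would postpone adding particles if a wash-away shell surrounded uncured silicone, because those cores can merge and block airflow when their support dissolves. Both of my polymers harden simply by losing solvent, so there is no cure to upset and no reason for a separate UV attachment step. I'll spin, dry and rinse normally, then run the routine permeability and dye measurements alongside ZnO-free liners.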